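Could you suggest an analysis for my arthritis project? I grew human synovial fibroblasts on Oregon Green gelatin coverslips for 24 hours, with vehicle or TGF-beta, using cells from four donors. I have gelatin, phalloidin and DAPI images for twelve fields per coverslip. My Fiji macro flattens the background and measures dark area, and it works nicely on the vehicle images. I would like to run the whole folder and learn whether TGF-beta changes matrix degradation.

Open the raw TGF-beta images before running that macro. TGF-beta can make fibroblasts more contractile, and they may rip up gelatin that stays put under vehicle cells. Your macro would call the bare glass digestion, which could create an apparent increase or conceal a decrease.

1. Look through both conditions from every donor with gelatin and phalloidin side by side. Do this before flattening, which can obscure the evidence.

2. Write down scoring rules and have a colleague code the filenames. Count dark dots or patches without bright borders as digestion, particularly near actin puncta. Suspect a tear wherever a sharp edge meets bright, wrinkled or heaped gelatin, especially beside heavy stress fibers. A gap outside a cell is not automatically a digestion trail.

3. Draw around tears and folds, and omit them from both background estimation and the degradation mask. This matters most, because a single tear can contribute as much dark area as the real digestion in its field. A size cutoff would also discard merged digestion spots.

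4. Set one threshold from intact coating and unmistakable digestion. For each coverslip, calculate degraded area divided by nuclei, counting both only in scorable regions.

5. Record the percentage of cells with actin puncta over degraded spots too. The amount digested can change while that percentage holds steady.

6. Tabulate torn area and the fraction of cells excluded by condition. Compare each donor's result with and without exclusion, since you may be dropping the strongest responders. Where the two kinds of gap are inseparable, call the condition unquantifiable.

These rules rest on qualitative observation, so check them in a repeat with the metalloprotease inhibitor GM6001. Digestion should mostly vanish and tears should remain. Cortactin or Tks5 staining will help identify the degrading structures. If tearing dominates, try a shorter incubation or stronger crosslinking in both arms. If neither arm shows folds or tears, your ordinary thresholding is fine.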